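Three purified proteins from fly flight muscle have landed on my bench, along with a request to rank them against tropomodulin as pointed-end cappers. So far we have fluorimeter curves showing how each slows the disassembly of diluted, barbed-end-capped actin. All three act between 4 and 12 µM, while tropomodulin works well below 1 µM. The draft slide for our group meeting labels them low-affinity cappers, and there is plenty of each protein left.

What do these curves actually tell me? They show that the proteins are poor at keeping subunits on. Keeping new subunits off is a separate activity, which can need roughly a hundredfold less protein. That would be enough to overturn the ranking, so the slide must wait for growth measurements.

I'll incubate each protein, including tropomodulin, with seeds made from 0.8 µM F-actin and 8 nM capping protein. Then I'll add 2 µM monomers, 8% pyrene-labeled, in polymerization buffer and take the initial slopes. The crucial choice is to start at a few nanomolar and climb until I pass the midpoint. If I reused the micromolar series, every point might be saturated.

After dividing by the seeds-and-actin control, I'll fit r = 1 − A·c/(K + c), with c the dose, A the greatest fractional inhibition, and K the midpoint. The slide gets two columns: apparent dissociation constants from growth and half-maximal inhibitory concentrations from disassembly.

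Evidence for this split comes from a single protein family in vitro, so ours may prove weak both ways. Any claim about true affinity will need direct binding measurements.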